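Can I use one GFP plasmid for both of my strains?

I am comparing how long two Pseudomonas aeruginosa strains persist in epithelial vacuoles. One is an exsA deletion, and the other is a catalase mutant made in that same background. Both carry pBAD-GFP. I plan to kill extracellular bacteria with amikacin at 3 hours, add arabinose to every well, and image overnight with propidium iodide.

Yes, use it in both. Shared induction becomes misleading when a strain has a working type III secretion system, because it can reduce that strain's secretion and cytoplasmic spread. Both of yours lack ExsA, so there is no such secretion to lose, and a secretion-promoter reporter would stay dark. Bring all wells to 1% L-arabinose at 3.5 to 3.75 hours, image hourly from 4 to 20 hours, and score invaded cells that exclude propidium iodide. Heavy GFP expression could still burden either strain, so keep induction matched.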